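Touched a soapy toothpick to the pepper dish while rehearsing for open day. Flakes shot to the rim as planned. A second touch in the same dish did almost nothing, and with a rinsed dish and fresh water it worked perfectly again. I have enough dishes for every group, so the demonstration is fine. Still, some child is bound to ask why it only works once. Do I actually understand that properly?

Yes, it comes down to the first touch leaving soap across the whole surface. Soap lowers the surface tension where it lands, so the cleaner water around it pulls the surface outward, carrying the pepper along. That takes a difference in tension. Once the surface is coated, more soap makes hardly any difference, and fresh water in a rinsed dish resets it.

You can tell the children, "It's a tug of war. Clean water pulls harder than soapy water, so it drags the pepper to the edge. Now it's soapy everywhere, so nobody wins."

If someone says the pepper has just run out of room, you can sprinkle more in the middle and try again. Also keep soapy fingers away from the spare dishes, since a trace can spoil them.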